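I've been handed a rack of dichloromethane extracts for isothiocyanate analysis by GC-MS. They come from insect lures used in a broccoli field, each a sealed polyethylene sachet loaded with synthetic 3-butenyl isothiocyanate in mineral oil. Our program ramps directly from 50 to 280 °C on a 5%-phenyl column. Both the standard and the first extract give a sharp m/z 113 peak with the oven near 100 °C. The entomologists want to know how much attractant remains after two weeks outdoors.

Do I have any reason to distrust that peak? I would if these were broccoli tissue extracts containing sulforaphane. That compound stays on the column into the hot part of a ramp and can decompose into the very substance I am measuring, so I would keep the oven at 150 °C until it had passed.

But these sachets were filled with the synthetic attractant and oil. They contain no sulforaphane to break down, and my analyte has left the column by about 100 °C. A later hold could do nothing for it. I can take the peak at face value and keep the normal ramp, with the usual bakeout for the oil.

I'll add the same amount of internal standard to every extract and calibrator, cover the range from nearly empty to fully loaded, and keep the vials capped because the analyte is volatile. Blanks will reveal carryover, and unused lures will give me the starting load. Then I'll convert the area ratios to milligrams per sachet and report the percentage remaining.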